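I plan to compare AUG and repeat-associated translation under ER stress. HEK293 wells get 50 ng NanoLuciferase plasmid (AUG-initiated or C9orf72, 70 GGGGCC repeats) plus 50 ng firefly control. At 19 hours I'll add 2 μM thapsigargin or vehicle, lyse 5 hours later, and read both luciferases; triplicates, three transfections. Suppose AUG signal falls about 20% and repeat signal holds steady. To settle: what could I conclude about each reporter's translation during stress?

Let's follow a NanoLuc molecule made at hour 12. It folds, sits in the cytosol, and is still there when thapsigargin arrives at hour 19. Within tens of minutes, PERK phosphorylates eIF2α and initiation falls, but our molecule is unaffected. Untagged NanoLuc is very stable, so at hour 24 it glows just like one made during stress.

How much of our signal is old? If expression starts around hour 6, we have 13 hours of accumulation before treatment and 5 after. Depending on whether synthesis is steady or still climbing, roughly 50–70% of the vehicle signal predates the drug. Even a complete shutdown would lower the total by only about 30–50%, so our 20% fall could represent roughly 40–70% less synthesis.

The repeat reporter has the same problem. A 20% fall or rise in its synthesis would move the total by only about 6–10%, which could easily look steady. Its attached dipeptide repeat may also change its lifetime, so we cannot assume both reporters carry the same fraction of old protein.

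Now let's follow firefly. Its translation is inhibited too, and it generally turns over faster, so its signal can fall further. Dividing by it could hide a NanoLuc decrease or create an apparent increase. We should read the raw channels separately.

We can conclude that AUG reporter accumulation fell, probably reflecting much more than 20% inhibition of translation. The repeat result is consistent with relative resistance to stress, but it does not show that translation was unchanged. To get synthesis, we should lyse matched wells at hour 19 and compare the five-hour gains, with cycloheximide wells defining the signal left when synthesis stops. PEST-destabilized reporters, or reporter mRNA delivered at the onset of stress, would be cleaner still. With plasmids, we should also check reporter mRNA levels.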